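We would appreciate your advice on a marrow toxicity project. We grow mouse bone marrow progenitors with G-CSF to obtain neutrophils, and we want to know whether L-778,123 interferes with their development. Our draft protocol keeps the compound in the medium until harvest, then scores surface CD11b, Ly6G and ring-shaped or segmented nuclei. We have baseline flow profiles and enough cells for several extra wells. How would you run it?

Base the decision on granulocytic transcripts, and add a washout. In HL60 cells, this prenylation inhibitor lowers surface markers and prevents nuclear segmentation even though differentiation genes are induced. Your planned endpoints could therefore agree on an arrest that has not happened. The evidence comes from one human line, and impaired trafficking is an inferred explanation, so these steps also check whether it applies to your cells.

1. Prepare four conditions: maintenance medium, maintenance medium with inhibitor, G-CSF with vehicle, and G-CSF with inhibitor. Keep survival factors in all four, and monitor viability.
2. Duplicate the two G-CSF conditions and wash them after 24 hours. Return G-CSF to both without inhibitor, since you cannot assume that a brief cytokine pulse is sufficient. Check that the washed vehicle culture matures normally.
3. At your usual harvest, run RT-qPCR. Itgam, Itgb2 and Jaml are starting candidates, but confirm that G-CSF induces them in your controls. Ideally, include genes that normally fall or stay level.
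4. Verify that your reference gene is stable, because RNA content and ribosomal gene expression can drop with maturation. Calculate ΔCt = Ct(target) − Ct(reference), then subtract the maintenance-only ΔCt to obtain ΔΔCt. Fold change is 2^(−ΔΔCt).
5. Assay surface markers and respiratory burst in both continuously exposed and washed cultures. Record nuclear shape separately, since segmentation may not recover. Do not count growth arrest as maturation, because the inhibitor can halt division by itself.

The program is proceeding if the panel climbs well above both maintenance conditions and follows the G-CSF control. There is no validated cutoff, so weigh partial induction against variation between independent marrow preparations.

Markers and burst after washout supply the functional evidence that RNA lacks, although recovery alone could also reflect a reversible arrest. Report a developmental block only if viable cells also fail to induce the transcripts.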